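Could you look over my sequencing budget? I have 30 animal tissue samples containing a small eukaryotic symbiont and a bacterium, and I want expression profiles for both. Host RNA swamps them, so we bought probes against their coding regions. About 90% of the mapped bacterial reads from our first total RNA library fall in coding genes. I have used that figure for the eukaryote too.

That figure may not transfer, because eukaryotic rRNA can survive capture and flood the data with multimappers. Budget for 20-30% of the eukaryote's mapped reads being countable from total RNA, nearer 20% where it is scarce. Poly(A) selection before capture gives roughly 50%, provided your transcripts have tails. Divide your RNA, selecting one portion for the eukaryote and leaving the bacterial portion unselected. Experience varies between labs, so first test your lowest-burden sample. Map against all genomes together, retain multimappers, and revise the budget from the target, coding and rRNA shares.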